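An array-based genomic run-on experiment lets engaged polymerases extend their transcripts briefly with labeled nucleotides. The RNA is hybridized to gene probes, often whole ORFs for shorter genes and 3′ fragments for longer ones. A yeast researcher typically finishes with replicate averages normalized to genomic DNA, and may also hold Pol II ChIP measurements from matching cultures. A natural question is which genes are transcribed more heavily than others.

Sorting these averages favors short genes. Run-on signal drops with ORF length, whereas ChIP signal, which involves no run-on labeling, drops only slightly. The extra drop is best treated as technical. A visible step between probe designs is only part of it, and aligning the two groups leaves a false slope inside each.

To remove that slope, take log2 of both datasets and standardize them over their shared genes. Then split the genes by probe design. In every group, draw one lowess curve of z-score against length per assay, starting with a 20% span. The run-on curve minus the ChIP curve is the bias at that length, and

corrected log2 rate = (run-on z − bias) × SD + mean,

where SD and mean describe the original log2 run-on values. Back-transform and rank. Subtracting smooth curves preserves differences peculiar to individual genes, which matters because ChIP also counts inactive polymerases.

Support comes from a single yeast platform, and ChIP's trend is assumed to be biological. Gauge your own fold error as 2^(bias × SD), and omit the correction if the curves coincide.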